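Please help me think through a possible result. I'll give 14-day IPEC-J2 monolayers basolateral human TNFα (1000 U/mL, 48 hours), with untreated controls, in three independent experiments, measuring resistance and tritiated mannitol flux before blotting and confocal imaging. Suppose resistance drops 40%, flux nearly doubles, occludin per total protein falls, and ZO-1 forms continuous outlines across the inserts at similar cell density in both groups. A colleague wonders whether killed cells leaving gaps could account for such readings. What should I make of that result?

A 40% fall in resistance means that ionic conductance has risen about 1.7-fold, and the near doubling of mannitol flux shows a similar increase in paracellular passage of a small solute. Either looser junctions or holes could produce that pair of readings, so the colleague's question is reasonable. TNFα can cause apoptosis, and in a tight monolayer a bare area of roughly a percent or less could matter. Similar cell density alone would therefore not settle it.

The imaging is more informative. Persistent gaps would interrupt the ZO-1 network, leaving cell-sized or larger openings scattered over the filter. Instead, the outlines are continuous across the inserts, with no evident depletion of cells. Lower occludin per total protein also points to a change within the remaining cells, since simply losing cells would remove occludin and total protein together.

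Brief leaks during extrusion of dying cells could escape a fixed image. However, neighbouring cells normally seal beneath an extruding cell, and enough failed sealing to sustain these readings should leave visible defects or frequent extrusion rosettes. Some apoptosis may occur, but nothing here suggests that it dominates.

The result is best read as TNFα increasing paracellular permeability through altered tight junctions in a still-confluent monolayer. Gaps left by killed cells are an unlikely explanation. Continuous ZO-1 is compatible with this reading, because the scaffold can remain in place while the seal becomes leakier. Occludin loss accompanies the barrier defect, although these measurements do not show that it causes it.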